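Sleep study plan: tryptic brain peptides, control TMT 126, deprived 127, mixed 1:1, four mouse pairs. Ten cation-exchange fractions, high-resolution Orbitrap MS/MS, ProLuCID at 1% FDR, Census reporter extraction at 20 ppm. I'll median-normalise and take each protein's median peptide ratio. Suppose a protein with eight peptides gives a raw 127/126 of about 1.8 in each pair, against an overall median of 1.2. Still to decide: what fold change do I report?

We start with the overall median of 1.2. Since most brain proteins should be unchanged, it most likely reflects unequal loading or labelling, and we divide it out: 1.8/1.2 = 1.5.

Now imagine that number proves wrong despite clean identifications and four agreeing pairs. Could software be responsible? The reporters are about one dalton apart and easily distinguished at 20 ppm. Another program might select slightly different spectra, but it would hardly create a 50% shift in an eight-peptide median.

Working further back, we reach precursor isolation, which neither FDR nor replication checks. Co-isolated, unchanged peptides add signal to both channels and pull the ratio towards one. Some of this is likely, although ten fractions reduce it. If background supplied roughly 10 to 30% of the control signal, the underlying change would be about 1.6 to 1.7. That preserves the conclusion, and we can't justify a correction without measuring the interference.

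We report a 1.5-fold increase with deprivation (log2 about 0.58), with the spread across the four separately normalised pairs. We describe it as a median-normalised MS2 reporter ratio that may somewhat understate the true change.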